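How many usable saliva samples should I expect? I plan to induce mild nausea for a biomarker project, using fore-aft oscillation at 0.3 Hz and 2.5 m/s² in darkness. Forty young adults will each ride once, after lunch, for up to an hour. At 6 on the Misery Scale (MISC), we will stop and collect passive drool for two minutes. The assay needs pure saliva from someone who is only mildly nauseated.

Your collection assumes that people will stay in a state because its score is well short of the maximum. But a severity ranking contains no information about duration, and someone can cross its last few grades much faster than its first.

Nearly everyone, perhaps 37 or 38, should reach 6. Counting them all as usable would probably overstate your yield, since some will be at retching (9) or vomiting (10) before the tube fills. You could then attribute the effects of retching, or of gastric contamination, to mild nausea.

With this motion, MISC 6 gives you no reliable collection window. About a quarter of repeatedly tested people retch or vomit within half a minute of reaching it, sometimes after a plateau, and nobody knows why. For single rides, use a rough planning range of 6–25%, which means losing two to ten of your forty.

Since you need nausea, treat vomiting as expected. Budget for about 27 usable samples, and base consent, bags and cleaning on ten cases. Have riders report changes at once, keep rating them throughout collection, and flag every tube from someone who retches or vomits.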